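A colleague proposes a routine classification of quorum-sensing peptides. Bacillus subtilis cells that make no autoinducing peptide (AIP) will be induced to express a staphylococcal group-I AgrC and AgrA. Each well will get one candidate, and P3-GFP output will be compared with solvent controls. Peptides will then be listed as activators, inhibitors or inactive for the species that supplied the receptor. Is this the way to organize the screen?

Run every candidate both alone and against cognate AIP, and confirm important calls in a native-species reporter. Some native inhibitors activate these receivers alone, so the proposed screen would list them as agonists. Most do not, but those can pass for inactive without competition.

Begin by measuring the window with uninduced cells, induced cells, and induced cells given cognate AIP. The S. aureus receiver at 1% xylose responds only about twofold, over a high background due mainly to basal AgrA activity. If your window is narrow, try less inducer first, then check that known inhibitors still work.

For S. epidermidis, use 1 µM candidate against 200 nM of its AIP-I in TSB with 0.01% xylose, and read at 24 hours. Expect this to expose inhibitors even when they activate alone. For S. aureus, first establish with known inhibitors that competition works in the receiver.

Report a rise alone with a fall in competition as possible partial agonism in that reporter. Approve the screen once the window controls, competition wells and native confirmation are added.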